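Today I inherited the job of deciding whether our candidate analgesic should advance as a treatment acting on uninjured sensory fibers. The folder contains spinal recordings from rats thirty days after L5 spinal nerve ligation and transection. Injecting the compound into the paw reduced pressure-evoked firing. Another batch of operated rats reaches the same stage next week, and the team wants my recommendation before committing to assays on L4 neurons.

Ordinarily I would credit any paw effect to spared fibers, but that assumes L5 stayed disconnected. Its axons can grow past the tie as a nearly transparent strand and reach the paw within three to four weeks, so our compound might be acting on them. Next week I will re-cut the stump and all regrowth at the original lesion, taking baselines before and after because cutting may shift spinal excitability. Then I will test the compound and, last, confirm that sciatic stimulation cannot activate the L5 root. My recommendation depends on whether suppression survives verified disconnection.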